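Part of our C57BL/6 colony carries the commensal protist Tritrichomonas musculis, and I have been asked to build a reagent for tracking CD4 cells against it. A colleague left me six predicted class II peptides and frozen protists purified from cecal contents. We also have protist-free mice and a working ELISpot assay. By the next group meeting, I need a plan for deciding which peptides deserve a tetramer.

I need enough specific T cells to measure, and I need evidence that they recognize something processed from the protist. Injecting whole organisms and recalling with peptides could fail the first requirement. With thousands of proteins competing, a perfectly usable epitope might never rise above background. Peptide immunization supplies the numbers, and recall with killed protists supplies the processing test.

Before injecting, I will move abundant surface and secreted proteins to the top of my list. Cleaved signal peptides go to the bottom, along with anything whose second binding register would make a tetramer ambiguous.

Using protist-free mice, I will assign one peptide per group and keep an adjuvant-only group. Each immunization contains 100 µg peptide and 25 µg LPS in incomplete Freund's adjuvant, given subcutaneously. At day 12 I will harvest draining nodes and spleens and seed 500,000 purified CD4 cells over 300,000 irradiated naive splenocytes.

The five recall conditions are whole killed protists, the matching peptide at 25 µg/mL, an irrelevant peptide, ConA and nothing. After about 46 hours I will develop IFN-γ spots and deduct the no-antigen background. A candidate advances only when its mice outrespond the adjuvant controls to both peptide and protists. Sorting by peptide counts could put an epitope that is never naturally displayed in first place.

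This approach rests on a single bacterial species, so its transfer to a protist is my assumption. The bacterial dose will not carry over, and my preparation may contain gut bacteria. I will wash it well and titrate for the widest gap between immunized and control cells.

Few candidates, perhaps none, will survive. Ideally I will make two tetramers, colonize mice orally and magnetically enrich mesenteric node cells. Only an excess of CD44-high CD4 binders over sham animals, with little CD8 staining, will show that carriage really primes them.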